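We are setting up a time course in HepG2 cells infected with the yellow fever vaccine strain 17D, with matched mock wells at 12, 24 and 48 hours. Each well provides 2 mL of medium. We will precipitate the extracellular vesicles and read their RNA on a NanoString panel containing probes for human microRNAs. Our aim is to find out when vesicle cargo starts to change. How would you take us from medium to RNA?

A quick precipitation could make accumulating virus look like changing vesicle cargo. Virions enter the same pellet, and any host RNA associated with them would grow more abundant as infection proceeds. Your human probes would count it without revealing that virus was present.

Flavivirus particles can be disrupted at a temperature that vesicles survive. Above all, apply heat with RNase already present. The enzyme cannot cross an intact envelope, and heat by itself ends detectable infectivity without clearing all viral RNA.

Take every well, including each mock, through these steps:

1. Centrifuge the medium for 1 hour at 5,000 × g and 4°C, and transfer the liquid.
2. Mix in RNase A to 1 U/mL. Leave out detergent, which would open vesicles.
3. Keep the tubes at 56°C for a full hour.
4. Pellet denatured serum protein for 15 minutes at 3,000 × g and 4°C, and save the supernatant.
5. Precipitate it with ExoQuick-TC following the supplier's directions.
6. Aspirate thoroughly and add strongly denaturing lysis reagent directly to the pellet, so that carried-over RNase cannot digest the cargo.

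This approach rests on limited West Nile virus evidence, so pilot it on spare medium from your highest-titre time point. Leave one portion untreated, heat a second, and give a third both heat and RNase. Test each pellet by plaque assay and viral RT-PCR. The first should be positive in both and the third negative in both. Work at your normal containment level until you have confirmed inactivation.

Also look for intact particles of roughly 100 nm by electron microscopy, blot for CD9, CD63 and Hsp70, and stain with an RNA-selective dye. Selective cargo loss is possible, so assay a few panel microRNAs by RT-qPCR in treated and untreated mock, remembering that some decline may reflect digestion of external RNA. Report your profiles as coming from mixed vesicles, since this does not purify exosomes.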